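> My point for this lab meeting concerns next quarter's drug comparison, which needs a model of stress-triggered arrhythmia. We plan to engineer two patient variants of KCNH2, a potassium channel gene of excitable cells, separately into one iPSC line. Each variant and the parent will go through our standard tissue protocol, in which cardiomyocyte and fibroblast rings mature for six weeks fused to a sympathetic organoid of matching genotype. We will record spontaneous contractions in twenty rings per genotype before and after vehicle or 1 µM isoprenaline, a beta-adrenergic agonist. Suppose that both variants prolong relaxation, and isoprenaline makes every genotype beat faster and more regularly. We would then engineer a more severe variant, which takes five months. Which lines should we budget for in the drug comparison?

Your supposed result would show a repolarisation-like phenotype without a stress trigger, so the question is whether the variants are too mild or the preparation hides the trigger.

An inadequate dose seems unlikely, since 1 µM isoprenaline is substantial and every genotype speeds up. Failed editing or absent channel function fits poorly with both variants prolonging relaxation. Contraction recordings could miss some afterdepolarisations, although they should catch extra beats. Faster beating can itself suppress early afterdepolarisations, so regularisation is plausible even with a damaging variant, and a more severe one might behave the same way.

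That leaves what the rings experience before testing. Each spends six weeks attached to sympathetic neurons carrying the same genotype. From background knowledge, KCNH2 channels also restrain firing in some neurons. Mutant organoids might therefore release more noradrenaline throughout maturation, desensitising beta receptors or remodelling the muscle's currents. The retained rate response excludes complete desensitisation, but a near-saturating dose could conceal a partial loss.

There is also a more direct gap. Bath isoprenaline stimulates the muscle while bypassing the nerves. If these variants provoke arrhythmia partly through excessive, locally uneven transmitter release, your challenge never tests that contribution. The tissues could already be the model you need, with the relevant trigger left unused. This is a possibility, not something the contractions establish, but it can be tested in the existing lines well within five months.

I would assign some rings of each genotype to neuronal stimulation, for example a brief nicotine pulse against vehicle, and score irregular beats during stimulation and recovery. Include rings matured without organoids under the same challenges, to show whether any effect needs the neurons and whether innervation has blunted the isoprenaline response.

Budget for the parent and both existing variants, as innervated tissues. I am fairly confident that isoprenaline alone cannot justify replacing them, though much less sure that nerve stimulation will produce arrhythmia. Hold the severe variant unless effective neuronal activation also leaves both mutants regular.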